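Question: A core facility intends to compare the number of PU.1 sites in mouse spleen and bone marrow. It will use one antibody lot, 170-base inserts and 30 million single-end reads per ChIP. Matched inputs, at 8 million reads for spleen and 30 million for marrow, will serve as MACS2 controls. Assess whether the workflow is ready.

Model answer: Two counts will be compared, but their reference measurements differ in quality. A sparser reference is more erratic, and its dips may make ordinary coverage look enriched.

Spleen has the sparser input, so it might gain false sites that would be read as tissue-specific binding. This remains a suspicion. Slender evidence from liver shows that input can greatly lengthen a peak list, and underestimated background is only the probable cause.

The facility should first establish whether each input cleans its list or pads it. Call both tissues with and without input at `--nomodel --extsize 170 -q 0.05`, then subtract blacklisted regions. Check the input-dependent peaks by themselves for clear summits and for motif enrichment over matched random regions. Use the inputs if those peaks pass, but bring them to equal depth and call again before comparing tissues, since MACS2 by default scales each pair down to its smaller library. If they are predominantly flat and motif-poor, compare no-control lists for both tissues, removing obvious input pileups by the same rule.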